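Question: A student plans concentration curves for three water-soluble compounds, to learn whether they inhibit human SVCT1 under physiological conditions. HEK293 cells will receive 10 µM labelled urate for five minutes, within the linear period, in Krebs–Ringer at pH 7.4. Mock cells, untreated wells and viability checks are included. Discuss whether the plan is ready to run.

Model answer: Concentration series on a low-affinity transporter can run into solubility limits, and rejecting an unusual buffer on theoretical grounds may then sacrifice useful data. Urate saturation curves for SVCT1 are an example. They need millimolar substrate, and pH 10 makes that workable while, for unknown reasons, leaving five-minute uptake about unchanged.

However, staying neutral is costly only when the required urate will not dissolve. Here it is the inhibitors that vary, while urate stays at a readily soluble 10 µM. Physiological inhibition also belongs at pH 7.4. The student should proceed as written, subtract mock uptake, and express each result as a percentage of untreated SVCT1 activity.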